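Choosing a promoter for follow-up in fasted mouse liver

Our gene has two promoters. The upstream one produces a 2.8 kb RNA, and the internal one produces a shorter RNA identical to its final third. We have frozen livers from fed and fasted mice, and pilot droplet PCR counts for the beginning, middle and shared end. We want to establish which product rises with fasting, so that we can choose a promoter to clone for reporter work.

The choice depends on copying each RNA into one continuous cDNA. Otherwise, pieces of the long transcript get credited to the internal promoter.

1. Extract cold, pipette gently and aim for an RNA integrity number above 9. Degradation can inflate short-form counts severalfold.
2. Place one gene-specific reverse transcription primer just downstream of the shared amplicon. Hexamers and pooled primers split transcripts among cDNAs, while oligo(dT) would need separate validation.
3. Copy about 500 ng of DNase-treated RNA in a tube with SuperScript IV, whose processivity can preserve linkage across nearly 3 kb. One-step RT-ddPCR with Poisson correction is better suited to two-region checks of purified synthetic RNA, where it can approach electrophoresis even near 9 kb.
4. Dilute the cDNA until fewer than 20% of droplets show any target, because crowded fragments imitate complete molecules.
5. Per 20 µL, use 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. Use 250 and 500 nM for probes sharing a dye, so their clusters separate. Generate droplets, seal and cycle.
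6. Estimate long copies per droplet as −ln(1 − f), where f is the triple-positive fraction of all droplets. Estimate short forms from 3′-only droplets. Divide by droplet volume and correct for dilution. A complete share that falls on further dilution suggests chance co-occupancy.
7. Validate, since either workflow can create apparent fragments and labs get different results for unknown reasons. Full-length DNA should give under about 6% partial patterns. Next, compare a full-length synthetic RNA's Poisson-corrected intact fraction with electrophoresis to expose enzyme stops.
8. Knock down the long form in cultured liver cells. Steady short-form counts argue against artificial truncation.
9. Only then compare diets and choose the promoter. Treat absolute counts cautiously, because full-length conversion efficiency is unknown and molecules lacking the priming site are invisible.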